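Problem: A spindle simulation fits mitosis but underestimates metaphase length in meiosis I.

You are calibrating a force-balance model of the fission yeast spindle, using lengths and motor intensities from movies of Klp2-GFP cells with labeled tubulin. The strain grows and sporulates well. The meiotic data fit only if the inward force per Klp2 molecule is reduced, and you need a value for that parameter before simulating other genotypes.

Likely cause: The fitted force may be absorbing a tag defect. Klp2-GFP can lengthen meiotic metaphase spindles, as partial loss of Klp2 would, and occasionally delay bipolarity. Good sporulation does not exclude this, because abnormal spindles often complete division. Mitotic dynamics can also change.

Remedy:

1. Suspend fitting. Record Klp2-GFP and untagged Klp2 cells in meiosis I and in mitosis on both rich and mating media, aiming for about 20 cells each.
2. Image every minute for three to four hours, including spindle breakdown.
3. Compare length, duration, velocity and defects separately for assembly, metaphase and anaphase. Score delayed bipolarity directly.
4. Keep intensities only from phases that match the control. Express them as integrated GFP over integrated tubulin, using background-subtracted line scans on sum projections.
5. Refit with untagged lengths. If no phase matches, obtain intensities with another validated tag.

If the mismatch disappears, drop the special meiotic force parameter. Constructs vary, so let your own comparison decide, and flag fusion intensities as possibly different from native amounts.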